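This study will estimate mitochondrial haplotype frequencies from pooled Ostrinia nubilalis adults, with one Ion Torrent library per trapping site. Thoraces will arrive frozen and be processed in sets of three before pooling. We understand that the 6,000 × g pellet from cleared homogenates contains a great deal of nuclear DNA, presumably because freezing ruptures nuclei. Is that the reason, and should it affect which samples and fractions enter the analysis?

The pellet is indeed rich in nuclear DNA, but the reason has not been determined. It could hold whole nuclei, or chromatin set free by freezing or grinding. We will therefore not attribute it to storage. Nor will we require fresh moths, because recovering the later fraction works with frozen thoraces and gives a mitochondrial-to-nuclear ratio hundreds of times above that of the 6,000 × g pellet.

Each set will be homogenized in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. After clearing at 1,000 × g, the liquid will be spun at 6,000 × g, and the liquid from that step at 13,000 × g, always for 10 minutes at 4 °C.

Fractionation precedes library construction, so the same choice of pellet applies on our instrument. Depth calculations will assume that about 25 percent of reads are mitochondrial. Frozen samples will be included, and haplotype frequencies will be estimated solely from pooled DNA of the 13,000 × g pellets.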